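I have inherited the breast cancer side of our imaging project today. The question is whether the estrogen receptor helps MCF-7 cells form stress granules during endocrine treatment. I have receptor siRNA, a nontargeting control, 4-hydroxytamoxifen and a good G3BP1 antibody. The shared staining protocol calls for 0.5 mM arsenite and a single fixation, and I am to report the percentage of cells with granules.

I am looking for a supporting role, which that much arsenite could swamp. With the androgen receptor, the knockdown effect disappears beyond about 100 µM. It shows near 20 µM, where granules need both arsenite and enzalutamide. Estrogen receptor loss can cause a similar delay under pathway inhibition, but the numbers come from one prostate line, so I need my own calibration.

I will give control-siRNA cells antagonist or vehicle for 24 hours, followed by an hour of arsenite at 0, 10, 20, 50 or 100 µM. My working dose will be the lowest that clearly induces granules with antagonist while leaving vehicle wells at baseline. Antagonist alone must also stay at baseline.

One fixation will not do, since depleted cells may catch up. I will compare the siRNAs under combined treatment at 30, 60 and 75 minutes, adjusting to the controls' pace. An early deficit that closes means slower assembly. Before reporting it, I want agreement from a second siRNA and unchanged levels of G3BP1, YTHDF3, YB-1 and CAPRIN1.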